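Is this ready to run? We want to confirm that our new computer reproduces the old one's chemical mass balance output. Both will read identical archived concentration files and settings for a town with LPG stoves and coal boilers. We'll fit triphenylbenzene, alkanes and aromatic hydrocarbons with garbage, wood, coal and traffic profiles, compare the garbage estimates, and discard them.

Filter ageing can't matter, since you're using stored numbers.

Your model does impose a structure, and a wrong structure distorts whatever is estimated. Gene-knockdown screens can similarly yield false hits when curved responses are treated as proportional to generations. Here, omitting gas could raise garbage by roughly half despite triphenylbenzene, probably through shared aromatic markers.

But that would mislead you only if you needed the town's true garbage share. You're asking whether two computers perform the same calculation, and any inflation belongs equally to both.

Go ahead with the four profiles. Run the same files on each machine and check that the estimates and fit statistics agree to within rounding.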